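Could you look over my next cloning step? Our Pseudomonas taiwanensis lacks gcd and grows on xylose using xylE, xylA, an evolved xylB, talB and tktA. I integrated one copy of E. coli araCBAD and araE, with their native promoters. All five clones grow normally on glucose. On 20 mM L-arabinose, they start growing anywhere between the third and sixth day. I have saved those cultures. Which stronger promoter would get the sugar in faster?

Build a version without araE before strengthening anything. In this background, araCBAD alone supports good growth, while araE can impair it even in single copy under its own promoter. Excess transporter after induction is the likely, unproven cause, so healthy growth on glucose does not clear your construct. Your late cultures may be mutants that have lost AraE function.

1. Integrate araC and araBAD, with their divergent promoter region, into the unevolved xylose strain. Leave out araE and its promoter.
2. Follow independent clones of both designs on arabinose and glucose for up to a week. Results differ between labs, so you need this comparison in your own strain.
3. Record lag separately from growth rate, the slope of ln(OD) against time.
4. Meanwhile, streak the saved cultures and retest colonies on arabinose. Sequence the cassette in fast isolates from separate cultures, looking for recurring stops or frameshifts in araE.

If the rebuilt strain matches those isolates in both lag and rate, adopt the shorter cassette.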